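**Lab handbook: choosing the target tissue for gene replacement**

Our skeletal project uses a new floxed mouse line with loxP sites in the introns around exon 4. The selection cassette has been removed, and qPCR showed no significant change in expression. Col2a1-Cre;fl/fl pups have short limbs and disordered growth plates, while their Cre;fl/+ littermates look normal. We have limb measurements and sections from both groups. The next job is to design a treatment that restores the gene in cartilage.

Before ordering a vector, check protein and growth plates in fl/fl pups that have no Cre. Our affected pups carry two engineered copies in every cell, whereas the controls retain a wild-type copy. If the insertions disable the gene, the short limbs could originate in the kidney or an endocrine gland, and we would be treating the wrong tissue.

The existing quality checks leave this open. Intronic insertions can disturb regulation or RNA processing even after cassette removal, and qPCR can detect RNA that yields almost no protein. How often this happens is uncertain, so test the line.

1. Intercross fl/+ mice without Cre and compare the homozygote count with the expected 25%. If few reach weaning, genotype embryos, because the allele alone may be lethal.
2. Measure limbs and growth plates in age-matched fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl pups. The third group matters most, because it shows what happens without deletion.
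3. Stain adjacent sections for transcript and protein before the growth plate deteriorates. RNA without protein in Cre-negative homozygotes points to a defective allele. Confirm that the antibody does not recognize paralogs, which could conceal the loss. Disappearance of RNA after Cre establishes only that recombination occurred.
4. Look for known null phenotypes in other organs of Cre-negative homozygotes, since these would suggest widespread loss of function.
5. Choose the target according to those animals:
   - If their protein and anatomy are normal, the data support a requirement in the recombined lineage. Map it with a reporter, because it may extend beyond cartilage.
   - If they are partly affected, credit local deletion with only the additional defect and report the hypomorphic background.
   - If they match the conditional mutants, record a constitutive hypomorph. Keep it for loss-of-function work, but establish the site of action with a better allele or tissue-specific rescue before committing to a cartilage therapy.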